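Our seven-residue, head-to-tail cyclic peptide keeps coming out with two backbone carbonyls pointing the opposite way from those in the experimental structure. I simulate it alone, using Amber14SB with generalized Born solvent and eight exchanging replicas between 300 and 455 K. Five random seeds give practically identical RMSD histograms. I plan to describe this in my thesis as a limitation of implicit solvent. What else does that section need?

Increase the maximum temperature, changing nothing else, until those carbonyls reorient repeatedly in both directions. Should your conformer then dwindle at 300 K, it was probably trapped. Reorientation can require coupled ψ rotations that are too slow even at 455 K, and every seed meets the same obstacle. Next, test simulated tempering and Amber96 ψ parameters individually. Fault the model only if the conformer stays on top through reversible transitions. For your reported structure, pool the different protocols equally and use the largest cluster, because they tend to share the native basin and differ in their mistakes.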